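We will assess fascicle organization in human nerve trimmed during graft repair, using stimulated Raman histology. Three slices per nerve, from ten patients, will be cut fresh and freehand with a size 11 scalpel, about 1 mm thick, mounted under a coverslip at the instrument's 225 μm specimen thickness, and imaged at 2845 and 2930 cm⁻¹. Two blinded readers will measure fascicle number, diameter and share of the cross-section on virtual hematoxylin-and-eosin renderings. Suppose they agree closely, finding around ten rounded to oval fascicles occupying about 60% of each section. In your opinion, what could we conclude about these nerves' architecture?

If two readers agreed on the wrong architecture, the error would have to lie in the specimen they both saw. The likeliest step is mounting, which squeezes a 1 mm slice to 225 μm. Wet tissue is nearly incompressible, so it must spread sideways. Uniform flattening would increase area roughly 4.4-fold and diameters roughly 2.1-fold, and variation in freehand thickness would change that factor between slices. This distortion is built into the procedure.

Area share would survive if all components spread equally, but soft endoneurial contents bulge from cut fascicles, while perineurium and collagenous, fatty epineurium deform differently. Fascicles can expand, abut or tip over. Rounded outlines argue against wholesale toppling, but are entirely compatible with radial spreading. Counts should be more robust, although crowded neighbours may appear merged.

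The images would support multifascicular nerves with approximately ten fascicles at the sampled, trimmed level. They would not establish native diameters, which are probably substantially inflated, or a native fascicular share of 60%. Reader agreement shows only that the flattened tissue is measured reproducibly. Those dimensions require slices cut near 225 μm or mounted with a spacer matching their thickness, checked against adjacent uncompressed frozen sections.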